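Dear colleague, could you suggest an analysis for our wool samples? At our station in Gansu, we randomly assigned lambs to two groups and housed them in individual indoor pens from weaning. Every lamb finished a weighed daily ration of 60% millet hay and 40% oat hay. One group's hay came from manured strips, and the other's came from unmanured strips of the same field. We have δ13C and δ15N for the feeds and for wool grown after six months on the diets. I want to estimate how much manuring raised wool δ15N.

You can compare the groups directly. I would plan differently for free-ranging sheep with unequal C4 intake, because wild C4 herbs may have higher δ15N than their C3 neighbours and so mimic manuring. That calls for removing the plant offset multiplied by the intake difference, after sampling the pasture, since reports of the offset conflict. Your lambs ate the same two crops in fixed proportions, so there is nothing of that kind to remove.

1. Plot the wool values for each lamb, and review your laboratory standards and replicates for analytical problems.
2. Subtract mean δ15N in the unmanured group from that in the manured group. Trophic enrichment should cancel between comparable lambs.
3. Attach a Welch confidence interval, using the standard error √(s1²/n1 + s2²/n2), where s is each group's standard deviation and n is its number of lambs.
4. Calculate each ration's δ15N, weighting the hays by the nitrogen they supply. The gap between rations should roughly match the gap in wool.

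Report the whole difference as the effect of feeding manured hay from this field.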